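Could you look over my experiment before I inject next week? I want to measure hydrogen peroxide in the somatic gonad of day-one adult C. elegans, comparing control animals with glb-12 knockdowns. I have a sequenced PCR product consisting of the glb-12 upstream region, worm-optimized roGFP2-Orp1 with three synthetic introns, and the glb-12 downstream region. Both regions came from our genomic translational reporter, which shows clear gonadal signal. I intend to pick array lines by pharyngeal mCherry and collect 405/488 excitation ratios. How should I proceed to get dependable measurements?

What catches my eye is that your reporter contains the native glb-12 introns, while your sensor keeps only the flanks. Those flanks need the native introns to drive somatic gonad expression. Your synthetic introns support general expression but will not fill that role, so you could establish good marker-positive lines and have nothing to measure.

Fortunately, the introns work as separate fragments in the injection mix, so your cassette can stay as it is.

First, check the reporter map to confirm that it includes the complete genomic gene, and locate the four introns.

Second, run three short PCRs on genomic DNA: one for intron 1, one across introns 2 and 3, and one for intron 4. Purify all three. Use them all, because the responsible intron has not been identified.

Third, prepare this mix, subtracting the fragments from any carrier DNA you would normally add.

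| Component | Final concentration |
|---|---|
| Linear sensor cassette | 50 ng/µL |
| **Each of the three intron fragments** | **2–6 ng/µL** |
| myo-2p::mCherry | 2.5 ng/µL |

Keep the cassette linear, since experience with this approach comes from PCR products. Also inject a mix without fragments for comparison.

Fourth, carry the fragments over to any later construct that uses these flanks without native introns. For a rescue or enzyme cassette, lower the construct to 25 ng/µL.

Fifth, examine at least ten animals from several lines beside the genomic reporter and the fragment-free lines. Score the somatic gonad specifically, because fluorescence elsewhere does not establish success. This comparison matters because the improvement has never been quantified. The likely explanation, that intronic enhancers land near the promoter as the array assembles, is also untested.

Finally, collect ratios only from animals with clear gonadal sensor signal. Arrays are mosaic, so even a good line will produce some animals you cannot use.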